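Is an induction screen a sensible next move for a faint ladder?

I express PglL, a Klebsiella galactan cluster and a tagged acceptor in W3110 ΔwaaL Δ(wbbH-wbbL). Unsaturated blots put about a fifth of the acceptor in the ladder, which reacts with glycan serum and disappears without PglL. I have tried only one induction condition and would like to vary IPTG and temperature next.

Yes, run the screen. Poor conversion can justify changing the host first when a K-12 strain lacks only waaL, because its remaining O-antigen genes sometimes interfere with foreign glycosylation. Your genotype shows that wbbH through wbbL are already gone, so they cannot be responsible.

Vary IPTG and temperature, checking PglL expression and glycan supply as you go. Score each condition as ladder signal divided by ladder plus unmodified acceptor. Confirm the winner by purified conjugate sugar per litre, since lower acceptor expression can improve the ratio without giving more product.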